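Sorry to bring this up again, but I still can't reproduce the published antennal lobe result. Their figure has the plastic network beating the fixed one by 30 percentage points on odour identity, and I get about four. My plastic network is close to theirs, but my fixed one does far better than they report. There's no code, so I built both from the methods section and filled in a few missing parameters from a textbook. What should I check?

My best bet is that your fixed network is a stronger control than theirs. Since the plastic results agree, look first at what only affects the fixed one, bearing in mind that plasticity can compensate for a poor starting parameter and hide a mismatch. I'd check these in order:

1. Your textbook values may put the network in a better regime. Initial weights and inhibitory strength are the main suspects, followed by input gain. If your fixed network already sits near the plastic one's final excitation/inhibition balance, it may get most of the benefit without learning. Compare firing rates and sparseness with any fixed-network rasters in the paper, since theirs may be saturated or nearly silent. Then run each guessed parameter at a quarter, half, double and four times its value.
2. They may mean something different by "fixed". It could be random initial weights, uniform weights, shuffled trained weights or no lateral inhibition. Shuffling can leave strongly driven cells under-inhibited and score worse than no training at all, which would inflate their gap. Reread the legend and supplement, and try each plausible version.
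3. The readouts may differ. A decoder refitted to the fixed network can do far better than one carried over from the plastic network, and a trained linear classifier can beat simple template matching. Match their decoder, time window and normalisation.
4. Your task may be easier, leaving plasticity little to add. Check the noise, odour similarity and concentration range, and decode directly from the receptor inputs. If that is already near ceiling, try harder stimuli.

Start with the readout and input decoding, since you can do both on saved activity, then run the sweep with about five seeds per setting. You're looking for a setting that drops the fixed network to their figure while leaving the plastic one where it is. Confirm any match against another of their figures, as one number is easy to hit by chance.

Email the authors now with your table of guessed parameters, and ask for their values or code. If nothing plausible closes the gap, report the four points alongside the sweep. Finding that a well-set fixed network does nearly as well is a useful replication result.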